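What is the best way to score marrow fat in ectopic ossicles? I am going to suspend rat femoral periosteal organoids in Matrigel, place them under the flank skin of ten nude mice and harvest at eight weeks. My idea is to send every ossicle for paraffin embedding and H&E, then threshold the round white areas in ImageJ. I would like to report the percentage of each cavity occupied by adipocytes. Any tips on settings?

Change the harvest before you tune the threshold. These grafts contain vacuoles that look like adipocytes yet are negative for perilipin and Oil Red O, and ImageJ would count them. Residual Matrigel is the likely explanation, but it is unproven, and lipid that the stains miss remains possible.

Set aside a piece of each fixed ossicle for frozen sections, away from ethanol, xylene and other lipid solvents. Paraffin processing removes lipid for good. Take some fatty marrow through exactly the same handling. On adjacent sections of both tissues, run Oil Red O and a perilipin antibody that recognizes rat and mouse.

Spaces with both a perilipin rim and lipid are adipocytes. Lipid alone suggests oil cysts or fat necrosis. If neither stain shows and the control works, report non-adipocytic spaces, and call them gel only if you demonstrate matrix inside. Perilipin alone, or a failed control, means you should review processing and repeat.

Calculate your percentage from the confirmed adipocytes only.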